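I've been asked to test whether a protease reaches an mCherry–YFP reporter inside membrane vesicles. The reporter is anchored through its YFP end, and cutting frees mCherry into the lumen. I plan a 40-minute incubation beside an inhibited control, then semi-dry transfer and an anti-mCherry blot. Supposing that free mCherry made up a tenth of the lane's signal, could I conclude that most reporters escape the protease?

That conclusion would turn a share of signal into a share of molecules, across two species that differ in size and composition. Whenever two things pass through several handling steps before being measured, one may come through less efficiently. Its reading can still be tidy and proportional to loading, so nothing looks wrong.

My two species are the anchored fusion and free mCherry, and the second is the one that can be badly under-detected. Poor transfer has been proposed as the reason, but not tested. If it gave a tenth as much signal per molecule, purely for illustration, my 10% would really be 53%. I'd be describing poor access when most reporters had been cut.

So no, I couldn't conclude that. An anti-mCherry ratio may fall far below actual cleavage, and the evidence is too thin for me to borrow a correction. I'll blot the same samples with anti-GFP and calculate the fraction from the YFP side separately. Since the precursor is anchored, I can also permeabilize the vesicles and image how much mCherry leaves, compared with the inhibited control, which needs no transfer. Until those results are in, I'll write only that the product accounts for a given share of the signal, and that cleavage may be much higher.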